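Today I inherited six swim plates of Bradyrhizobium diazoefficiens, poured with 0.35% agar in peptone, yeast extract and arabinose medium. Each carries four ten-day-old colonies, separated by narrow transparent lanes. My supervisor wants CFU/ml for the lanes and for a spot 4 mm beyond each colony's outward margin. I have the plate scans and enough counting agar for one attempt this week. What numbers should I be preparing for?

I should prepare for about 10⁸ CFU/ml in the lanes and 10⁷ at the outer spots, however empty they look. Drawing an exponential tail from an assumed margin density of 10⁷–10⁸ would suggest only 10⁵ outside, and I would waste my attempt on uncountable drops. The margin may be denser than it appears, and motile cells may spread well ahead of it. How much each contributes is unknown.

I'll take the outer spots first. Each 100 µl sample goes into 900 µl of sterile diluent for a 30-second vortex, a 10-minute shake and another vortex. Because my expectations are only orders of magnitude, I'll bracket them with total dilutions from 10⁻² through 10⁻⁶, spotting 20 µl three times each. Five days later I'll divide the average count by 0.02 ml and by the total dilution. Twenty colonies would mean 10⁷ at 10⁻⁴, or 10⁸ at 10⁻⁵.

My negative control must come from a plate that was never inoculated. Mapping how far the cells reach will require additional distances.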